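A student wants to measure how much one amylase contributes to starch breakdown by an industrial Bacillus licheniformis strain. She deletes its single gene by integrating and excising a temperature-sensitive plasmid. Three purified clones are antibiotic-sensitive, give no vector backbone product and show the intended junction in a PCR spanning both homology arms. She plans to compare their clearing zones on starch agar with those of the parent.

**1. Clones like these are usually accepted on junction and vector loss. What is the flaw?**

Neither result excludes a copy of the gene acquired at another locus during construction. If expressed, that copy could clear starch, and she would underestimate the enzyme's contribution.

**2. Which experiment closes the gap?**

She should run PCR with both primers inside the removed sequence, away from the arms, retained coding ends and regions resembling related genes. This detects that segment wherever it sits. The parent must give a band, water must give none, and each candidate's DNA must amplify at an unrelated locus. A candidate then passes if its internal product is missing. She should restreak any positive candidate and test a new extract, since mixed cells or contamination also give bands. If it remains positive, she should discard it.

**3. How much can she conclude?**

A pass excludes only the amplified segment. The concern rests on a brief observation in Bacillus subtilis that established neither frequency nor expression. Her species may behave differently, so she should let this inexpensive PCR answer for her own clones.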